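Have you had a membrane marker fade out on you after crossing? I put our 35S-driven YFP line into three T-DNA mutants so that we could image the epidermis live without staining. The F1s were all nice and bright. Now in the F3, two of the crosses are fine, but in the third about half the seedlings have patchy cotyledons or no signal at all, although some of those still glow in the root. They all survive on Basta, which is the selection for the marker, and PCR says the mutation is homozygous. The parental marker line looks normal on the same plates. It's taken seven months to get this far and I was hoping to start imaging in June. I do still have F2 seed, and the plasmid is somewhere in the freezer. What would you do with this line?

This looks like 35S silencing, often triggered by the extra 35S sequence in SALK, GABI and FLAG insertions. Patchiness is typical, and Basta resistance can persist.

For June, sow the F2 now, keep uniformly bright homozygous mutants, and screen about 30 F3 seedlings from each. Use families that stay bright, rechecking every generation. If none do, stain the mutant and controls with propidium iodide (10 µg/ml, 5 to 10 minutes), which works live on the seed you already have.

Meanwhile, dip the mutant with a UBQ10-driven membrane marker, using a different selection and no 35S in the vector. Allow about three months to T1 seedlings. Leave the old plasmid in the freezer, since it would probably be silenced too.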